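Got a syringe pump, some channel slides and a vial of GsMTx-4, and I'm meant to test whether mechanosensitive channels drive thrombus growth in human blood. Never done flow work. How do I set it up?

Perfuse anticoagulated blood over collagen and compare peptide with vehicle at low and high shear.

1. Coat channels with 100 µg/mL fibrillar type I collagen for an hour, block with 1% BSA for 30 minutes and rinse with HEPES-Tyrode's.
2. With ethics approval, collect blood from donors off antiplatelet drugs into hirudin or PPACK, which preserve calcium. Discard the first 2 mL, keep it at room temperature and use within three hours.
3. Calculate flows for 300/s and 1500/s. Wall shear rate is 6Q/(wh²), with flow Q in µL/s and width and height in mm. Check the blood volume needed, as deep channels consume a lot.
4. Label with 0.5 µM DiOC6 and preincubate for ten minutes with vehicle, 2.5 µM GsMTx-4, 1 µM NF449 or both drugs, matching solvents. NF449 blocks P2X1, an ATP-gated channel that supports thrombus growth and that GsMTx-4 can partly inhibit, so peptide versus vehicle alone may overstate the mechanosensitive share. Include 10 µM eptifibatide as a positive control for inhibition.
5. Prime without bubbles, then pull blood through for five minutes, ideally at 37°C, using a fresh channel each time.
6. Image fixed positions every 30 seconds under dim illumination, measuring coverage and integrated fluorescence. Use about six donors and alternate treatment order.

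Practise with vehicle until duplicates agree, and freeze the peptide in single-use, low-binding aliquots. For each donor, 100 × (1 − both drugs/NF449 alone) gives the percentage inhibition with P2X1 blocked. A larger value at high shear supports a mechanosensitive contribution, but GsMTx-4 isn't selective, so also check whether it dampens activation without flow.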